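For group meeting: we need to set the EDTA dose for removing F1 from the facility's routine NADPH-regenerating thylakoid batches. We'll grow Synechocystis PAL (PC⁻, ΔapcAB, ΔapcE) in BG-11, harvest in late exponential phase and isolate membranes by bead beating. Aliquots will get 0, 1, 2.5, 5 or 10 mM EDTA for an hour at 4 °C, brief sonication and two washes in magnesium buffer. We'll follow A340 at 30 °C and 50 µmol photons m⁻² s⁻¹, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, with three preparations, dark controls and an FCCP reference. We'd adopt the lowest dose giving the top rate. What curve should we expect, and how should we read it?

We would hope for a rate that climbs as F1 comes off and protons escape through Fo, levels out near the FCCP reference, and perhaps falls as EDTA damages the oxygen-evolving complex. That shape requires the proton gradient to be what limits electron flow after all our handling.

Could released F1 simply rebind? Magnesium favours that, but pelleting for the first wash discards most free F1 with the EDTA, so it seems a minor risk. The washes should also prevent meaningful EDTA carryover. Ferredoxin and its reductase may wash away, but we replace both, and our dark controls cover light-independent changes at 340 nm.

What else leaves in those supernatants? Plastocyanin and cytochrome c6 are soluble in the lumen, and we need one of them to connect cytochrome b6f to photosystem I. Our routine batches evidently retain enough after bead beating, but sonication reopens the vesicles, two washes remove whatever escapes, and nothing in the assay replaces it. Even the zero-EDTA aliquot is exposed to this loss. Since every aliquot gets the same sonication and washes, that loss should be broadly shared, and a clear FCCP response in the zero-EDTA sample would show that enough carrier remains for the gradient to matter. The sharper question is whether anything else comes off in step with the EDTA dose. In ordinary Synechocystis, phycobilisomes would be candidates, because they sit on the same membrane face as F1 and losing them would cut light capture. PAL lacks phycocyanin, allophycocyanin and the anchoring linker, so it has none to lose. Its light-collecting chlorophyll is embedded in the membrane and matched across cuvettes.

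We'll therefore run the series as planned, expecting the rate to rise and level off. We'll read the FCCP reference on zero-EDTA membranes, which also confirms that they started out coupled. A plateau near that rate means essentially complete uncoupling, and a fall at high doses would suggest damage. We'll adopt the lowest dose that reaches the plateau across the three preparations.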